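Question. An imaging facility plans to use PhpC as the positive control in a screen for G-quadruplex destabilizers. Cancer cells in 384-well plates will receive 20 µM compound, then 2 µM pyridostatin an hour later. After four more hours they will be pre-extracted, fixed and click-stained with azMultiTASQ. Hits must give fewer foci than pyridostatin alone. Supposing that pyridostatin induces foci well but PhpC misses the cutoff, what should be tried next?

Model answer. The rule judges every compound against one shared reference, as though none could alter the background. Wherever a test compound raises the background, its inhibitory activity is understated, and increasing the dose need not help.

PhpC may be such a compound. Limited evidence indicates that, under this staining protocol, it can increase foci on its own, by roughly 1.5-fold in nuclei and 4.5-fold in cytoplasm, through an unknown mechanism. It could therefore miss the cutoff while successfully opposing pyridostatin. The facility would abandon a working control and lose any candidates that behave similarly.

The next step is to redefine a hit as a compound that reduces the pyridostatin-induced rise over its own baseline. Keep the doses and timing, and run vehicle (V), pyridostatin (L), PhpC alone (P) and both (PL), counting the two compartments separately. If PhpC is working, (PL/P)/(L/V) should fall below one across independent runs. Require also that PL − P be smaller than L − V and that counts be unsaturated, so that a raised background cannot pass as a hit. If the control meets these criteria, screen each candidate in paired wells, with and without pyridostatin, and apply the same calculation.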